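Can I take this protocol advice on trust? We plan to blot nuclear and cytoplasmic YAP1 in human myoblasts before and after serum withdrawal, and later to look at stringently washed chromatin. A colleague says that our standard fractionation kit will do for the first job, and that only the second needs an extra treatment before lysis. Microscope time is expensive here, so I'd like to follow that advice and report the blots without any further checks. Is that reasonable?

Follow the advice, but pay for the imaging. Standard fractionation recovers nuclear YAP1 and follows its movements in several human and mouse cell types. However, it doesn't perform alike in every lab, for reasons that remain unsettled, and sometimes the nuclear pool is lost.

Stain matched cultures for YAP1, with and without serum. If the images and fractions agree, keep your kit. If bright nuclei give a mostly soluble band, suspect the extraction. The first remedy to try, though unproven for that purpose, is the cleavable crosslinker DSP, dithiobis(succinimidyl propionate).

For your second job, the answer is firmer. In cultured human skeletal muscle cells, YAP1 leaves the DNA pellet during RIPA extraction, and treating intact cells with DSP holds it in place.

Cover each rinsed 10 cm dish with 1 mM DSP in 6 mL PBS for 30 minutes at room temperature, leaving DSP off a control dish. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, with RNase and protease inhibitors. Pellet at 15,000 × g for 10 minutes and give five 400 µL PBS rinses.

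Next, sonicate in 100 µL of guanidine-free lysis buffer, incubate with micrococcal nuclease and 2 mM CaCl₂ at 37°C for 30 minutes, and centrifuge at 20,000 × g for 30 minutes. Run both supernatant and pellet in DTT sample buffer, since the retained YAP1 splits roughly evenly. Some of it may merely be trapped, so add a mock digest and ChIP-qPCR before calling it bound.

Book the microscope for the serum experiment, and crosslink the cultures destined for stringent washing.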